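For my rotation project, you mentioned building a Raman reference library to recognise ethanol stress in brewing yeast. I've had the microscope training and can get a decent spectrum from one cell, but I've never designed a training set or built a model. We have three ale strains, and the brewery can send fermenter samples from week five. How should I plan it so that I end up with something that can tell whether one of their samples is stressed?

Build the library from cultures with known stress, and test it on whole cultures it has never seen, since cells from one flask aren't independent replicates.

Spend week one piloting one strain in the brewery's wort at 0, 5, 8 and 10% added ethanol for a few hours. Define stress independently, using slowed regrowth and methylene violet staining. In weeks two to four, run all three strains at control, moderate and high doses on three separate days, measuring about 30 cells per culture in random order. Include stationary, starved and heat-stressed cultures, or the model may call every old fermenter cell ethanol-stressed.

Wash cells twice in saline to remove ethanol and fluorescent wort. Keep acquisition settings constant and check calibration on silicon daily.

Remove spikes, subtract baselines, crop to 600 to 1800 cm⁻¹ and vector normalise. Start with PCA followed by linear discriminant analysis, fitting both on two days and testing on the third. If one strain performs badly, model each separately. If separation stays poor, plot each cell's PCA scores. Should stressed cells fall on both sides of the controls, try a support vector machine with a radial kernel, since one straight boundary can't catch both groups.

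From week five, freeze the model and report the fraction of stressed cells per brewery sample alongside your independent tests. If they disagree, retrain using small fermentations sampled over time. Ask the brewery now for early and late samples with strain, gravity, alcohol content and repitching number.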